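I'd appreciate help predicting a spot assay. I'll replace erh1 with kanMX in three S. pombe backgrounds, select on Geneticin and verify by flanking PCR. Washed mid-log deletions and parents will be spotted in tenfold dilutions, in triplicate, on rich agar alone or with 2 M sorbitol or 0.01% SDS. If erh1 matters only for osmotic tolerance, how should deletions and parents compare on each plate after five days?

The useful feature of your design is that the deletion is made separately in three backgrounds. Transformation can introduce unrelated mutations, and flanking PCR won't detect them, but chance mutations would have to produce the same stress sensitivity three times to mislead you. That is very unlikely. An effect of the cassette on a neighbouring gene would be shared by all three, but it would require both that a clean replacement appreciably disturbs that gene and that the gene affects these particular stresses. Nothing you describe suggests this, so it doesn't alter the prediction.

On rich agar alone, each deletion should match its parent, growing to the same dilution with similar colony sizes. This plate also confirms that you spotted comparable numbers of viable cells.

On 2 M sorbitol, everything will grow more slowly, because this is a severe osmotic stress even for wild-type cells. The deletions should do worse than their parents, with thinner spots, smaller colonies or growth ending at an earlier dilution. Each dilution step lost represents roughly a tenfold drop in the cells able to form visible colonies. Your hypothesis predicts the direction of the difference but not its size.

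On 0.01% SDS, deletions and parents should look alike, although both may grow less well than on the control plate. That concentration is only about 0.35 mM, so its osmotic contribution is negligible and it tests membrane and cell wall integrity. Reproducible extra sensitivity there would argue against a purely osmotic role.

Compare each deletion with its own parent on the same plate, since backgrounds can differ in baseline tolerance, and photograph around day three as well, before slower spots catch up. At five days, you should see a deletion-specific defect on sorbitol in all three backgrounds and matching growth on the other two plates.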